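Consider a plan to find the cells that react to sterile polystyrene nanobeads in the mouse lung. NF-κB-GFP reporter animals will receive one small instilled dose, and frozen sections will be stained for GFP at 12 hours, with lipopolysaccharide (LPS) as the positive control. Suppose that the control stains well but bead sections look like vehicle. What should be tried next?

Begin by asking what the method is known to register. Its credentials come from a robust response, and a procedure built around robust performers may give marginal ones no score at all. In Bacillus, mutants that assimilate ammonium by an inefficient bypass can seem unobtainable on agar designed for the native pathway, yet emerge when substrate is plentiful.

The stain corresponds to that agar, and bead-responsive cells to the overlooked mutants. Cutting more sections could simply repeat a false negative.

After carbon nanoparticles, reporter staining can miss every cell type in an inflamed lung, probably because the signal is too faint. To learn whether beads behave likewise, keep the dose and turn to qPCR. Locate any peak with whole-lung transcripts and lavage neutrophils, then isolate type II cells and neutrophil-free macrophages at that time. Compare Cxcl1, Cxcl5, Tnf and Nfkbiz with vehicle in four or more independent preparations, accepting consistent rises in several genes without waiting for GFP to agree.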